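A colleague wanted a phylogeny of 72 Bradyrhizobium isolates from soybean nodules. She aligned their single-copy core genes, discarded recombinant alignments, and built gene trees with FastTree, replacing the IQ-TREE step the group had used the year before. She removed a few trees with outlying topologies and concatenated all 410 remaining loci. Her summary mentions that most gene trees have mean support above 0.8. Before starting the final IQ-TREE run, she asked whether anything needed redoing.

Nothing needs redoing on account of the change of program, and she can start the final run.

That change causes trouble when mean branch support decides which loci are kept. FastTree's SH-like values tend to be much higher than IQ-TREE's SH-aLRT values, so a threshold borrowed from IQ-TREE can let almost everything through. In that situation, she would have to score the loci with IQ-TREE in fast mode or calibrate a new threshold against it.

However, she concatenated every locus that survived the recombination and topology screens. The support values appear in her summary, but they determined nothing about the alignment. There is no support threshold to recalibrate, and rescoring would leave her with the same 410 loci.

She should finish in the usual way.

1. She should confirm that isolate names match across loci and that the partition file gives the correct gene boundaries.
2. She should infer the concatenated tree with model selection and several independent searches, for example with `iqtree2 -s concat.fasta -p loci.nex -m MFP --runs 5`.
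3. She should compare the likelihoods and topologies from those searches and keep the tree with the highest likelihood. If the searches end at substantially different trees, she should run more.
4. She should assess branch support on the concatenated data, for example with 1,000 ultrafast bootstrap replicates using `-B 1000`, and treat poorly supported relationships as unresolved.
5. She should report both screens, the number of loci each removed, and the programs and models used, stating that loci were not selected by support.

If the remark about means above 0.8 stays in the write-up, it should identify them as FastTree SH-like values and should not present them as proof that the loci are highly informative. Her conclusions about the isolates will come from the concatenated tree and its own support values.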